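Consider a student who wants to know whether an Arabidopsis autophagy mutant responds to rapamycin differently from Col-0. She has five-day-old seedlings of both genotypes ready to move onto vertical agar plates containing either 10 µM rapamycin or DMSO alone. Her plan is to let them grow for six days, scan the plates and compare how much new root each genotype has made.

On agar, rapamycin inhibition can disappear within one or two days, possibly because the drug precipitates. A six-day total then dilutes the response and makes genotypes look alike. She should mark each root tip on the plate's back at transfer and every 24 hours. For each genotype and day, she calculates R = mean growth on rapamycin / that genotype's mean growth on DMSO that day. She then compares genotypes over one shared window before R returns towards 1, probably the first two days. Evidence for fading is limited, so her own time course must decide.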